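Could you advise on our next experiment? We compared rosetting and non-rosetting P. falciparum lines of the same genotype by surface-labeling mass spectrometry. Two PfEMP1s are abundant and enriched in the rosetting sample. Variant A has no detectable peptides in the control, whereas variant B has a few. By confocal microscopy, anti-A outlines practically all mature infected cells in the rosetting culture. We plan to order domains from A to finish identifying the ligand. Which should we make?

Order NTS-DBLα from both A and B. Mass spectrometry and microscopy establish presence, and A could be exclusive and ubiquitous simply by riding on cells that rosette through B. A few B peptides in the control do not disqualify it. In one round, measure each domain's binding to uninfected erythrocytes and test IgG against each for rosette disruption, with irrelevant-variant controls. Accept the variant for which both assays agree with surface staining. Co-display is sparsely documented, so check for it by two-color imaging with cross-adsorbed antibodies.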